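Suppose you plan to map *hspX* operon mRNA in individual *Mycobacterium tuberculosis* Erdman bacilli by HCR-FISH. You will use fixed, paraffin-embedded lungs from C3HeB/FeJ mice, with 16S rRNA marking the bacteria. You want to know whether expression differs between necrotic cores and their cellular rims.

**Would visible rRNA show that heat retrieval suffices?**

No. Envelope pretreatment reveals additional bacilli and allows single-operon mRNA detection.

**What should precede retrieval?**

Under RNase inhibition, apply amylase/pullulanase, SDS, proteinase K, achromopeptidase, HCl, two mycolate esterases (trehalose dimycolate hydrolase and lysin B), then lysozyme.

**What should you check before purifying the esterases?**

Results differ between labs, so test your usual enzymes with probes for 16S, a known expressed mRNA and a negative control. If rRNA appears with little specific mRNA, adopt the full sequence, confirming the gain on an adjacent section.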